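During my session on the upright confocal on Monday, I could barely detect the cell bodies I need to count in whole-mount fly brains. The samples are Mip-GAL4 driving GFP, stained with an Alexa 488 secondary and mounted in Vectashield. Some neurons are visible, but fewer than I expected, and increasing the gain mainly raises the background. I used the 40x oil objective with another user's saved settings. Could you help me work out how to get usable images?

I'd suspect the borrowed settings first. Try these in order on your existing slide.

1. Look through the eyepieces. If the cells are bright, reset to 488 nm excitation, 500 to 550 nm detection and a 1 Airy unit pinhole. Use moderate gain, raise laser power gradually, and average two to four lines.
2. If only superficial cells show, depth is the problem. Use a #1.5 coverslip with thin spacers, increase laser power with depth, and try the 20x or image from both sides.
3. If everything is dim, restain with fresh anti-GFP for two nights at 4°C in 0.3% Triton, checking that the secondary matches its host.

For counting, take 1 µm steps, and switch to nuclear GFP if the somata remain indistinct. If cells are still missing from good images, co-stain with anti-Mip to check your line's coverage, since a peptide driver may label only some of the cells that make the peptide.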